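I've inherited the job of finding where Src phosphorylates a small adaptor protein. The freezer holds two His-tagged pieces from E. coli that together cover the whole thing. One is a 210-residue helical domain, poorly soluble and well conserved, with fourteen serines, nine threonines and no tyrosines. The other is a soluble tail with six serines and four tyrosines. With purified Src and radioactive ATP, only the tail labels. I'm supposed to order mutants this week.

My first question is whether I can trust the blank lane. A poorly soluble domain from bacteria can keep a real site away from a kinase, and a shorter piece may then label perfectly well. If there were candidate sites in this domain, I would order nested pieces around them before letting it go.

But Src is a tyrosine kinase, and the domain has no tyrosines. There is nothing for bad folding to hide, and no change of boundaries could supply an acceptor. Its serines and threonines are irrelevant to this question. I'll accept the negative and work on the tail.

First I'll check the plasmid sequences, including the tag and linker, so that I know the vector hasn't contributed an extra tyrosine. Then I'll repeat the reaction with inactive Src, a tag control and a lane without substrate. That last one matters because Src labels itself, and I want to be certain which band I'm measuring.

Next I'll align the tail with its orthologs to see which tyrosines are conserved. With only four, I can afford to test them all. I'll order four single phenylalanine substitutions and the quadruple mutant, since phenylalanine keeps the ring while removing the hydroxyl.

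I'll run those beside the wild-type tail, stopping while incorporation is still linear, then subtract background and divide by the moles loaded. The quadruple mutant should fall to background. The singles should show which positions contribute, and if they are ambiguous I'll send the phosphorylated tail, prepared with unlabeled ATP, for mass spectrometry.

After that I'll look for the same phosphotyrosines on the whole adaptor from cells, because a reaction in a tube only shows what Src can do. Confirmed sites will go into rescue experiments in knockout cells, including any conserved ones that label weakly.

This week's order is five tail constructs.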